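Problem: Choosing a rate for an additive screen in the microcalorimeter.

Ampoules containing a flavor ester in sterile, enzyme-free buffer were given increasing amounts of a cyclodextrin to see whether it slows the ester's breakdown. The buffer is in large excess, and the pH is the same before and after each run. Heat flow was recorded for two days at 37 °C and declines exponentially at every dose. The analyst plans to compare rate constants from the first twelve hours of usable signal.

Fitting one early exponential is the routine choice, and it can fall short when the ampoule holds a growing culture. Cells move through metabolic phases of differing sensitivity, and changes in their maximal rate and nutrient affinity may cancel in the initial slope. Those samples need both parameters compared, phase by phase, using heat flow against cumulative heat.

These ampoules contain neither cells nor enzymes. Hydrolysis at fixed pH is pseudo-first-order, with no metabolic phases or nutrient saturation, so one constant describes each run. Proceed as planned.

1. Subtract a matching ester-free blank and leave out the disturbance from loading.
2. Fit ln P = ln P0 − k·t, where P is the magnitude of heat flow, P0 is its starting value and t is time.
3. Check that the residuals show no trend. Lengthen the window if a slow sample has barely declined.
4. Plot k/k,control against cyclodextrin concentration, with replicate uncertainty.

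A ratio below one means that the additive protects the ester. The half-life at each dose is (ln 2)/k.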